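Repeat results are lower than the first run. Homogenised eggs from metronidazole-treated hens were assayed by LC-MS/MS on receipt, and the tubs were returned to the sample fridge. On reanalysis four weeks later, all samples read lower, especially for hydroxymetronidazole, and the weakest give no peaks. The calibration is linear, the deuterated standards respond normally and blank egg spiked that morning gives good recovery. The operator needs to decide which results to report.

The likely cause is loss of residue in the fridge. Expect readings some two and a half to four times lower after a month at 4 °C, with the metabolite affected most. Standards and spikes added on the day never underwent that storage, so they look healthy.

Report the first run as the concentration on receipt. Label any repeat with its holding time and temperature, and do not scale it back up.

Move the remaining homogenate to −20 °C now, in single-use portions. This protects what survives for a month but restores nothing. With future deliveries, freeze the reserve on the day of the first assay.

If the refrigerated tubs must be measured again, estimate their contents as 0.40 times the initial metronidazole and 0.25 times the initial hydroxymetronidazole. Where either approaches or falls below the quantification limit, switch to solid-phase extraction with concentration. Set validated, matrix-matched calibration from below those estimates to above the initial values.

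These rates are not firmly established. Find your own by dividing replicate stored results, measured against fresh standards, by the originals.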